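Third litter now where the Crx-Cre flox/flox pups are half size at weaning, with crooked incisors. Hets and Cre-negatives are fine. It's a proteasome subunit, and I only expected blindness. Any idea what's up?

My best bet is that you have the 12-kb promoter Crx-Cre, which also deletes in the retinal pigment epithelium (RPE) and outside the eye. Most cells need proteasomes, so even patchy Cre activity can hurt, with the bad teeth adding to the runting by limiting feeding. Have the vet trim the incisors now, provide wet mash, delay weaning and agree on weight endpoints.

1. Ectopic Cre activity is likeliest, so confirm your construct with the supplier. Run a deleted-allele PCR on jaw, teeth, brain and pituitary, with retina as the positive control, then map it with an Ai14 cross.
2. Germline recombination could make your pups flox/null, worsening any leak, and routine genotyping would still call them flox/flox. A strong deleted band in every tissue suggests this, and one in Cre-negative littermates confirms transmission. Pass Cre through the other sex and screen the breeders.
3. A weak floxed allele, especially with a retained cassette, matters only if none of your healthy Cre-negatives are flox/flox. Removing the cassette usually fixes it.

Weigh the next litter every other day from P3. Falling behind only as they start solid food implicates the teeth, while an earlier lag suggests a systemic problem.

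If yours is the 12-kb line, switch to the more restricted 219-kb BAC-Crx-Cre. It should spare growth and the RPE, but check weights and Ai14 labeling. For later deletion, use Rho-iCre75 for rods or a cone-specific driver. Interpret the current retinas cautiously, since RPE deletion may cause whorls and poor nutrition can affect them too.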